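Dear student,

When hydrogel microneedles deliver nothing through skin, it is easy to blame the drug. Yet an array held by a loose weight can lift out under its liquid reservoir. Cut off from the skin's water, the needles never swell, and the drug is never really tested.

Similarly, a gap in a tissue section suggests that an aerogel implant was resorbed. But this stiff, porous solid readily leaves ordinary adhesive slides during staining, possibly because it touches them so little. In both cases, something secure during preparation comes loose in liquid. Now consider your project.

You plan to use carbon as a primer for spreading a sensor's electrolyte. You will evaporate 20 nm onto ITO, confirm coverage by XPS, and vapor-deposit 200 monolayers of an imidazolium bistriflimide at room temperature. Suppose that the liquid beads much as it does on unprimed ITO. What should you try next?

Your primer, too, is inspected before it gets wet, and adhesion that suffices dry may fail afterwards. The carbon corresponds to the needles or implant, and your electrolyte to the reservoir or stain. Beads on uncovered ITO would probably make carbon look less wettable than it is, and you might abandon a useful material.

Ionic liquids can displace evaporated carbon, and a coating like yours opens by about 200 monolayers, however complete its earlier XPS coverage. Clamps and glue rescue the other cases, but your control is the dose. Repeat at 25, 50, 100 and 150 monolayers, with bare ITO alongside. Examine the gaps between droplets by SEM for ITO grains and retracted carbon, and judge spreading only at doses that leave the primer whole.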